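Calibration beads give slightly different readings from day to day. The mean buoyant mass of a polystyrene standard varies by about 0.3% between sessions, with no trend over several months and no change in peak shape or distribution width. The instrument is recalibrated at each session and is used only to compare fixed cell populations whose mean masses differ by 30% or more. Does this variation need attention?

No, this needs no attention. A 0.3% variation is a hundredth of the smallest difference you measure, and recalibrating at each session already corrects for changes in instrument sensitivity. Polystyrene is only slightly denser than water, so even half a degree of temperature change can shift its buoyant mass by about this much.

Carry on as you are and keep logging the bead mean. It would only be worth investigating if you saw a sustained drift, a jump well outside the usual range or a broadening peak.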